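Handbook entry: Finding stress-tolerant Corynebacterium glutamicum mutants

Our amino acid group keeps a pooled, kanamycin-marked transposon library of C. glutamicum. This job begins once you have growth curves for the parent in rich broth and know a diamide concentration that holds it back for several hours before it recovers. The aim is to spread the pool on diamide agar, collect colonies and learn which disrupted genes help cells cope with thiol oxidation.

1. **Find the plate dose on plates.** Try 0, 0.025, 0.05, 0.1, 0.15 and 0.2 times the broth dose. A concentration that only delays broth growth can prevent every colony. The likely reason is that a liquid culture collectively consumes diamide, while diffusion keeps resupplying it to isolated cells on agar. This range suits heat-shocked Bacillus subtilis, for which about 200 µM on agar corresponds to 2 mM in broth. It is unverified for C. glutamicum, so extend it if necessary.

2. **Pour fresh plates and copy the real screen.** Heat and light degrade diamide. Pretreatment, antibiotic and inoculum may all shift the useful dose, so keep them identical.

3. **Choose the dose giving discrete colonies without satellites at 40 hours.** Expect little margin, since half that dose may admit poorly tolerant satellites and double may allow nothing. If only the diamide-free controls grow, go lower. Waiting longer invites spontaneous mutants.

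4. **Count colony-forming units (CFU) on kanamycin alone.** Cells screened = CFU/mL × mL per plate × number of plates. Siblings make this an upper bound on independent insertions. Use the pilot's yield to plan your picking.

5. **Pick at 16, 24 and 40 hours onto kanamycin agar without diamide.** This captures both early and late colonies. Check that these times suit your strain's growth.

6. **Retest everything, because most picks may be ordinary.** Add 10 µL of overnight culture to 200 µL of broth at the original broth dose. Record time to OD600 0.5 over 30 hours. Match inocula, since density affects the delay.

7. **Run at least three parental wells per plate as a baseline.** Keep mutants more than one standard deviation faster than their mean, and rank by mutant time divided by parental time.

8. **Map insertions and test clean deletions at several doses.** Some effects disappear on rebuilding, and rankings can change. Other oxidants and amino acid production need their own tests.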